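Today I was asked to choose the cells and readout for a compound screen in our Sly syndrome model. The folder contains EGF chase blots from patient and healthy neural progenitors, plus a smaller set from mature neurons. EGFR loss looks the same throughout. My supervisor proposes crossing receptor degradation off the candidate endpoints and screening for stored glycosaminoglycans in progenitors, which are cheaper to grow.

I can't discard that endpoint yet. Patient neurons may degrade EGFR but retain the lipid-raft receptor CAR, an enzyme-correctable defect that progenitors can lack. Our screen could miss it entirely. The evidence is slim, so I'll check our line first.

I'll stimulate healthy, patient and enzyme-treated patient neurons with EGF or, separately, recombinant canine adenovirus type 2 fiber knob for CAR, running progenitors alongside. Then I'll blot a time course and express receptor/actin as a percentage of baseline. If CAR persists only in untreated patient neurons, our screen needs CAR and neurons.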